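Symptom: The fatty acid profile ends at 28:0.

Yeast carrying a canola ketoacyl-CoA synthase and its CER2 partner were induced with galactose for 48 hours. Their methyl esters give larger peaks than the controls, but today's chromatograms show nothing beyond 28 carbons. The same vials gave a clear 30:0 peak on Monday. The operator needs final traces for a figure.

Diagnosis: Galactose cultures sometimes never make the longest product a pair is capable of, and then the remedy is constitutive GPD expression in a wild-type diploid, with three days on glucose. These vials have already shown 30:0, however, so the yeast made it and the loss came afterward.

Action: Troubleshoot the analysis as usual. Warm and mix the extracts to redissolve long esters, then inject a 30:0 methyl ester standard. If it responds poorly, check the liner, inlet temperature and final oven hold. Reinject once it recovers. No recloning is needed.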